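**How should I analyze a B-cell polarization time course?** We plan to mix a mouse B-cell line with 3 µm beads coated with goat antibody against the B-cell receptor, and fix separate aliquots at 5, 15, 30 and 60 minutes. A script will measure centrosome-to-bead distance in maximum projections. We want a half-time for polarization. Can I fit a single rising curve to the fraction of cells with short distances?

**Best answer.** People tend to raise cumulative light damage with imaging time courses, but your cells are fixed before you image them. What the fit does assume is that the reference point means the same thing throughout. A particle that starts on a cell and ends up within it gets closer to the organelles even if they stay still, and that alone can produce a smooth rising curve.

If your beads move inward over the hour, late samples will overstate polarization, and the half-time will partly describe ingestion. Projections discard the depth information needed to tell. Jurkat T cells can efficiently engulf anti-CD3 beads, making short distances ambiguous and flat surfaces preferable, and primary T cells can take up beads too. For your line this is only a suspicion, and uptake wouldn't exclude real polarization happening as well.

Settle it before fitting anything. At each time point, apply fluorescent anti-goat IgG after fixation but before permeabilization. Exposed beads should label, and enclosed ones should stay dark. Keep full z-stacks with a membrane or cortical actin marker to catch deep wrapping, and plot the engulfed or wrapped fraction against time. If it stays low, fit the curve using three-dimensional distances to confirmed external beads. If it becomes substantial, filtering would leave a different subset of cells at each time, so run the series on antibody-coated glass and follow centrosome height divided by cell height.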